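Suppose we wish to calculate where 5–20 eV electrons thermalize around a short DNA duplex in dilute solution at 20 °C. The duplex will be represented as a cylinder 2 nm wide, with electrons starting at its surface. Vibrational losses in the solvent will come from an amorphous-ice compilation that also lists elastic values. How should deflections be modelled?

One source offers two quantities, both obtained in a different physical state from ours. That one of them transfers usefully is no guarantee for the other.

Ice vibrational losses are serviceable, but ice elastic values can randomize direction too slowly in liquid water, for an unidentified reason. We should therefore suspect that they would leave too few electrons near the DNA. Laboratories do not all agree, and the hydration layer may behave differently again.

For the solvent, adopt liquid-derived elastic mean free paths, as rescaled ice values cannot fit all energies. Sample θ by inverting the cumulative distribution of the matching (dσ/dΩ)sin θ, with uniform azimuth. With the duplex removed, check photoinjection distances below 2.5 eV and the radiolysis root-mean-square separation of 7–8 nm at 8–14 eV.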